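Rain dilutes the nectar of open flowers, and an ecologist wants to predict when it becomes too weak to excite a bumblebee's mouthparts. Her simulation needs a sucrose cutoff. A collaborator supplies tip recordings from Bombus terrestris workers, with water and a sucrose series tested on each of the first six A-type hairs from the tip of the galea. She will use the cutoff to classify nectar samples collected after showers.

**1. Which recordings should supply the cutoff?**

She should take hairs 1–3 from every bee and leave out hairs 4–6. The latter give more spikes to water alone, and these cannot be told apart from the main sugar neuron's. Support for this pattern is slim, so she should inspect the blanks by position before looking at sucrose.

**2. Why not keep everything and correct for water or position?**

Blank subtraction and additive position terms both treat the background as fixed, whereas solutes suppress it. A hair that gains about as many sugar spikes as it loses water spikes would seem unresponsive. The cutoff could then be too high, and she would label stimulating nectar as too dilute. Ignoring the blank risks the opposite error.

**3. What should enter the simulation?**

She should fit `spikes ~ concentration + (1|bee) + (1|bee:hair)` to the retained counts, treating concentration as categorical. She then runs the simulation with both the lowest concentration significantly exceeding water, after multiplicity correction, and the next lower one. Her predictions concern these hairs, and foraging choices would need a behavioral test.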